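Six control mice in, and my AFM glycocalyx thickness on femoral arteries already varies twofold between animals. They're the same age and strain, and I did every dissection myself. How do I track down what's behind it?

Suspect preparation or measurement before biology, especially if each mouse was a separate session. Check in this order:

1. Refit everything with identical baseline and contact-point rules. If sites within a mouse vary as much as the mice do, sample more sites.
2. Plot each curve's thickness against modulus on log axes. Bare patches return spurious short lengths, so varying coverage can mimic varying thickness. If a separate short, stiff cluster appears, report its fraction per mouse and take thickness only from the rest.
3. Plot thickness against time since death and dissection order. The coat degrades quickly, so standardise timing, stretch and buffer (with 1% albumin), and avoid air exposure.
4. Plot it against probe and calibration values. Record curves on glass before and after each artery, replacing probes that show an apparent layer.
5. Measure both femorals from the next two mice, mounted separately. Disagreement points to technique, while agreement with differences between mice measured on the same day suggests biology, which you should size your groups for.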